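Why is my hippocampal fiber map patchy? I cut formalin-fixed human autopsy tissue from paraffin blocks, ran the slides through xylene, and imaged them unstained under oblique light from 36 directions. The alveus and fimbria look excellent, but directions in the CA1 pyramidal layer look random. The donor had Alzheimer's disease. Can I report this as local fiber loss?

**Best answer:** These maps arise from light scattering at refractive index differences, which paraffin probably enhances around fibers. Dewaxing leaves white matter measurable while gray matter drops into noise, so your map cannot establish fiber loss. Staining would help only partly.

Cut adjacent 5 µm sections and scan them still in paraffin, resetting the exposure to avoid saturation. Treat control tissue identically. Evidence for this benefit is slim, so look for paired peaks and coherent CA1 directions that repeat across sections before you remove any wax.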